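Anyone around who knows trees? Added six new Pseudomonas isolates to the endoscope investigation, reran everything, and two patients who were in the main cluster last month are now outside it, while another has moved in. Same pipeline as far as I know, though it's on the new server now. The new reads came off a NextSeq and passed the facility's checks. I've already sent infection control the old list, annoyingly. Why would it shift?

My best bet is that the new isolates changed the core genome being compared. One divergent or poorly covered genome shrinks it, pulling isolates together, while altered recombination filtering or an automatically chosen reference can move them either way. Different software versions or defaults on the new server come next.

Rerun only last month's isolates on the new server. If the old result returns, add the six individually, watching core size, then resequence any poor ones and analyse each sequence type against a fixed, close reference. If it doesn't, compare versions, settings and reference, and pin them. Check pairwise distances too, since borderline patients flip easily and unchanged distances point to the clustering step.

Tell infection control today that those three assignments are provisional, and keep all three under investigation meanwhile.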